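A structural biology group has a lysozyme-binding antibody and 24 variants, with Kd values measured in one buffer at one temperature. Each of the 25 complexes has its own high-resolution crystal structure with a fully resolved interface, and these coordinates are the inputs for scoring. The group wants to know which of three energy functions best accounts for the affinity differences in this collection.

Most people would correlate each score with ΔG = RT ln Kd. To see whether that suffices, write a rescaled score as S = ΔG + function error + coordinate-induced error. When software builds variants from a template, the last term includes builder bias, which survives averaging, so rejecting a function requires trying another builder. Here every complex was solved experimentally, and that bias is absent. The ordinary comparison therefore stands. Apply each function's normal preparation, score the crystal structures, correlate, and bootstrap over variants to see whether the three really differ.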